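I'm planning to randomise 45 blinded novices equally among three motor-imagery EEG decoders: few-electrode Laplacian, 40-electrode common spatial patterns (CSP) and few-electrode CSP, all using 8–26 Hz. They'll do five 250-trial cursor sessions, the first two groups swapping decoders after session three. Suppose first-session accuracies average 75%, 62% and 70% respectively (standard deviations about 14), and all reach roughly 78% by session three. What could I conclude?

I'll start with how well these means are separated. With 15 people per group and a standard deviation of 14, a difference has a standard error of about 5.1 points. The 13-point gap between Laplacian and 40-electrode CSP gives a p-value of roughly 0.015, which just survives correction for three comparisons. The 5-point and 8-point gaps involving few-electrode CSP remain unresolved.

That matters when I ask what caused the gap, because the two extreme groups differ in both algorithm and electrode count. The third group is the right one to separate those factors, but it is statistically compatible with either neighbour. It is plausible that 40-electrode CSP overfits a novice's limited, inconsistent calibration data, although these numbers don't establish that.

I also wonder what improves by session three. If CSP is recalibrated along the way, better filters could explain much of its 16-point gain, so I couldn't credit that entirely to user learning. The swap comes too late to affect these results. Afterwards, it can show whether control transfers between decoders, with any changes also reflecting continued practice.

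Finally, I'd be careful about treating three means of 78% as equivalence. If the spread stays similar, each difference has a 95% interval of roughly plus or minus 10 points, which could hide a useful advantage.

I would conclude that, as implemented, the few-electrode Laplacian gives novices better first-session control than 40-electrode CSP, by about 13 points with an unadjusted interval of roughly 3 to 23, and that no advantage is detectable by session three. I'd test that narrowing directly with a group-by-session interaction. The simple decoder would be a sensible starting choice, but I couldn't claim that fewer electrodes caused its lead or that the decoders are ultimately equivalent.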